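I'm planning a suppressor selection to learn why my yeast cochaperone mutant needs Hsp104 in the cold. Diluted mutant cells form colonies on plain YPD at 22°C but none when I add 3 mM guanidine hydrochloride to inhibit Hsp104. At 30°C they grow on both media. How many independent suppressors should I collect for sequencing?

Collect none yet, because wild type can show that same pattern. Guanidine becomes much more toxic near 22°C, especially to diluted cells, so you might merely select drug resistance. Spot parent and mutant dilutions on 0, 0.5, 1, 2 and 3 mM at 22°C. At doses where the parent forms isolated colonies, divide each strain's growth with drug by its growth without, and compare the ratios. Then delete HSP104 in both backgrounds. Proceed only if deletion reproduces a mutant-specific defect without guanidine, and select suppressors using that double mutant.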